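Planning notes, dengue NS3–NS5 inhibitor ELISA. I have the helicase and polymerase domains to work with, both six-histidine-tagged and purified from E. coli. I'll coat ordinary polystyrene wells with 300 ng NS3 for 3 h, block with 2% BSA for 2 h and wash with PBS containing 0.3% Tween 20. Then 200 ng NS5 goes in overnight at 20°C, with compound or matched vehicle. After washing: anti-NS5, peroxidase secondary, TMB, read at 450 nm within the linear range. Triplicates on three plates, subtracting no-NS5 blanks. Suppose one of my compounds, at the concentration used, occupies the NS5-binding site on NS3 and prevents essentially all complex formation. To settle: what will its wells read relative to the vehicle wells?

Let's start with what can hold NS5 in a well, because that is what the colour reports. We adsorb NS3, cover the remaining plastic with BSA and add NS5. With vehicle, some NS5 binds NS3 and survives washing. With our compound occupying the site, that NS5 stays in solution and leaves in the wash.

Could NS5 stay by another route? Its histidine tag would matter on a nickel-chelate plate, but ordinary polystyrene has no metal to capture it, and the two tags have no useful affinity for each other. NS5 could still stick to exposed plastic, BSA or partly unfolded NS3 overnight, and our no-NS5 blank would not subtract that. To hide the inhibition, however, this sticking would have to rival the specific binding. After two hours in 2% BSA and washes with 0.3% Tween, we would expect a modest floor. BSA-only wells given NS5 would measure much of it.

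Could the antibodies see something else? If anti-NS5 was raised against tagged protein, it might recognise the tag on NS3. That signal would also appear in the no-NS5 blanks, as would nonspecific binding of the secondary, so we subtract it.

Now we follow the compound. It is present throughout the binding step, and then washes away along with the free NS5. Even if it subsequently leaves NS3, there is essentially no NS5 left to bind. Little compound remains to interfere with peroxidase, and within the linear range the absorbance tracks the NS5 retained.

So we expect the compound wells to read far below the vehicle wells, close to the no-NS5 blank before subtraction and near zero afterwards, apart from a small residue of nonspecifically held NS5. The assay should show this compound as a strong inhibitor.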